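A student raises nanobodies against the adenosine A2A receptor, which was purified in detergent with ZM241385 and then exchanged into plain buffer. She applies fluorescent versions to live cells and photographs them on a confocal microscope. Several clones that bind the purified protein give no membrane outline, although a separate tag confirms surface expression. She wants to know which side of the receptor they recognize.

Question 1: Do dark images establish intracellular binding?

No. Some extracellular binders need a particular drug in the pocket, even when selected after its washout.

Question 2: What should she image next?

She should image every clone with vehicle, ZM241385 itself, an agonist, and two other antagonists, alongside identically treated receptor-negative cells. Each ligand must remain saturating through rinsing and imaging.

Question 3: How should she interpret the images?

A receptor-specific outline appearing only with drug indicates ligand-dependent extracellular binding. Clones that stay dark remain unassigned pending staining of permeabilized cells.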